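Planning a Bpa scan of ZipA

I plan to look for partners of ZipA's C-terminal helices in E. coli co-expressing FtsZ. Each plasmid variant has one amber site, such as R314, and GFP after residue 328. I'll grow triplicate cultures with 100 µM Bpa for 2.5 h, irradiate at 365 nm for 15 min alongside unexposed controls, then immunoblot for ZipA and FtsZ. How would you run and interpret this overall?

Consider what each ZipA molecule goes through. During the 2.5 hours, it either receives Bpa and continues through GFP, or terminates at the amber codon. The truncated protein lacks Bpa and cannot photocross-link, and GFP usefully separates it from full-length protein on the blot. Extra ZipA or FtsZ can disturb division, however, so keep induction modest and check cell length before harvesting.

The full-length molecule then sits in the membrane with GFP beside its helices. Could the tag create an FtsZ contact? It would have to hold FtsZ within a few ångströms of Bpa, yet GFP has no appreciable affinity for FtsZ, whereas this ZipA domain binds it naturally. Obstructing a contact is more plausible than inventing one, so I would not redesign the scan around this.

During irradiation, the cells may warm and run short of oxygen, which can alter division rings. That is unlikely to create a site-specific interface, but transfer them promptly and irradiate a shallow, cooled suspension.

I would run it as planned, with the Bpa synthetase and tRNA present, adding no-Bpa and no-amber controls. Look for a UV- and Bpa-dependent band recognised by both antibodies, roughly 40 kDa above ZipA–GFP, and compare sites relative to their full-length protein. Such a band places that residue next to FtsZ in cells at these expression levels, and a cluster of positive sites maps a contact surface. Shifted bands containing only ZipA suggest self-association or another partner, while negative sites do not exclude contact.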